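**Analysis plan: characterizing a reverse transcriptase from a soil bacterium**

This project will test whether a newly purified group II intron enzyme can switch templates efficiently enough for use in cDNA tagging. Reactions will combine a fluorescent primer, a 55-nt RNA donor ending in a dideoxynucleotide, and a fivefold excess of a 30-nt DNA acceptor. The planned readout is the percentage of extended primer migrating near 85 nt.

Every gel will include a matched reaction with the acceptor left out. Signal near 85 nt in that lane cannot come from copying the acceptor, so it tests whether size is a fair guide to identity.

The concern comes from the Ll.LtrB reverse transcriptase, which can move onto a second donor even when donors carry a 3′ amino block. The resulting cDNAs run alongside true acceptor products. We cannot assume that this carries over to our enzyme, a dideoxy end or excess acceptor, nor that those differences prevent it.

We will quantify an identical size window in both lanes. If the control is appreciable, we will recover the band from the full reaction for amplification, cloning and sequencing. Reads will be matched against the primer, the acceptor and the donor along its whole length, and only those with acceptor sequence will count as tagged.

A negligible control will let us report the gel percentage as the switching efficiency. With appreciable background and no sequences, we will report that efficiency as "at most" the gel percentage.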